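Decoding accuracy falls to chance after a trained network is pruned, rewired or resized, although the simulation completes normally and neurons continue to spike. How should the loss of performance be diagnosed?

Start by retraining the decoder on the modified network's activity and testing it on held-out trials, because the likeliest cause is a readout that no longer matches the neurons. Also pass the original network through the same editing code with zero changes. If that fails, fix the code first.

- If retraining restores accuracy, the information survived. Check neuron ordering, feature columns and stored normalisation, especially after resizing. If those are correct, the representation has changed and the readout needs refitting.
- If retraining fails and activity has shifted, the operating point is probably wrong. Compare firing rates, silent fractions and synchrony with the original, since continued spiking can be background activity or saturation. Edits can separate learned inhibition from the drive it was fitted to. Rescale excitatory and inhibitory weights separately to restore each neuron's input totals, then retest.
- If activity looks normal but ignores the stimulus, the input pathway may be broken. Decode from the inputs and then each successive population, and repair connections or trial alignment where the signal disappears.
- If responses remain stimulus-driven but undecodable at matched rates and synchrony, the edit may have removed necessary learned structure. Prune gradually, weakest weights first, with retraining between steps.

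When the cause remains unclear, modify 1, 5, 10 and 25% of the network with several seeds. Collapse at the smallest change suggests a bug, whereas a graded decline suggests real damage.

Damage alone doesn't show that the task needs learned connectivity. If training shifted the excitation/inhibition balance, test a never-trained random network with inhibition scaled to the trained balance and its own decoder. If it matches the original's accuracy, suitable dynamics suffice for this task.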